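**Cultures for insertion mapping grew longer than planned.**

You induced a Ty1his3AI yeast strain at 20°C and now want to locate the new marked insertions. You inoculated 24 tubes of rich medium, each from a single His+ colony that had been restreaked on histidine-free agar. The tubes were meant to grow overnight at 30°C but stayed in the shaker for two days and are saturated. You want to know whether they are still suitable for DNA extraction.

**Assessment**

The cultures are suitable. Saturation and regrowth cause trouble when you are measuring or recovering rare His+ cells in a mostly unmarked population. In that setting, the His+ fraction can fall as cells divide, so cultures must be plated directly in mid-exponential phase after matched doublings.

Here, each tube began with a purified His+ colony. Selection is already complete, essentially every cell carries the marker, and there is no unmarked majority to overtake it. You are also asking where an insertion lies, which does not depend on the phase at harvest.

**Action**

1. Inspect the cultures for contamination, as you would before any extraction.
2. Freeze a portion of each in 15% glycerol, and record which induced culture it came from.
3. Pellet the amount of cells specified by your yeast genomic DNA protocol. Measure density first so that you do not overload the preparation.
4. Lyse the cells and purify the DNA as usual. Stationary cells have tougher walls, so check that enzymatic digestion is complete, or use glass beads.
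5. Check DNA concentration and integrity.
6. Confirm the intron-free HIS3 marker by PCR across the splice junction, using the uninduced parent as a control. The original reporter may also give a longer product because it retains the intron.
7. Map the insertions with your usual method, and verify each candidate site by junction PCR against the parent.
8. Count identical sites from the same induced culture only once, since those isolates may be siblings.

**If a sample fails**

Low DNA yield points first to incomplete lysis or an overloaded column. If the expected PCR product is missing, check amplification of a control locus and streak the saved stock on histidine-free agar to confirm its phenotype. There is no need to repeat the induction, match doublings between tubes, or correct for the extra day.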